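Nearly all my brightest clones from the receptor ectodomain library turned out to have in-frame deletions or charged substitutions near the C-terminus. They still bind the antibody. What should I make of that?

My best bet is that your construct ends in something hydrophobic, probably a membrane-proximal stretch or the first few residues of the transmembrane helix, and you have selected clones that repair it. Such a stretch can lie entirely within the annotated ectodomain, because that annotation describes topology and can extend past the fold. Left exposed, it probably promotes aggregation and ER retention, and either deleting it or adding charge relieves that. The retained binding suggests the epitope is intact and the gain is in expression or folding, so I wouldn't read these as affinity improvements.

Map the changes onto the annotated topology, a hydropathy plot and a predicted structure. Where they fall should separate the main possibilities:

- If they hit a hydrophobic run outside the fold, end the construct just before it. A nearby exon junction is a good candidate cut point.
- If they hit a fragment of a domain, a sticky stalk or an unpaired cysteine, move the boundary to a few residues past the last complete domain, keeping its disulfide partners.
- If they sit beside a C-terminal tag and only that tag gets brighter, suspect better tag access or loss of a cleavage site, such as a dibasic Kex2 site in yeast. Remove the site or add a flexible linker.

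To test it, compare the parent, two freshly retransformed winners and two or three clean truncations about five residues apart. Stain for both tags, if you have them, and titrate the antibody, including a secondary-only control. A rise in both tags with the same apparent Kd confirms an expression effect, and a larger rise in saturated binding suggests better folding too. If a truncation matches the winners, make it your new parent. If none does, use the best point mutant, ideally after checking it with a second, conformation-sensitive antibody.

If you wanted a well-displayed antigen, you may already be done. If you wanted affinity variants or an epitope map, rebuild on the corrected parent, because this large effect will swamp subtler ones. Then sort on a diagonal gate of binding against display, with antibody near or below its Kd, so that expression alone cannot win.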